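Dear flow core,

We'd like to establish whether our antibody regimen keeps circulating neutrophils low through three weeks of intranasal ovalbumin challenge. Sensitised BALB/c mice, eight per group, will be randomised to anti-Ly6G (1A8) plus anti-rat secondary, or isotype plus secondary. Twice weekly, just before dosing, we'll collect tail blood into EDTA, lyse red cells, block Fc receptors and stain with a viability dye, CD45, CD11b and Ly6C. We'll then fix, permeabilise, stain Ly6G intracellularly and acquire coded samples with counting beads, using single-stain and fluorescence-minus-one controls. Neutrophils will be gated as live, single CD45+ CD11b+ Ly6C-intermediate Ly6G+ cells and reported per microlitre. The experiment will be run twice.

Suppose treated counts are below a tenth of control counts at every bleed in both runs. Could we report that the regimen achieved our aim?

The most serious way to obtain a falsely low count would be for injected 1A8 to hide surviving neutrophils. A typical dose gives tens of micrograms per millilitre of plasma or more, enough to saturate surface Ly6G and block a staining antibody. Here, however, Ly6G is stained after permeabilisation, which exposes an internal pool that circulating antibody cannot readily reach. Unbound antibody is largely removed in the washes before fixation. Young replacement neutrophils may stain less brightly, but a gate set against a fluorescence-minus-one control should retain most of them.

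Depletion could also fade. Mouse neutrophils circulate for roughly half a day, the marrow holds a reserve many times the blood pool, and airway challenge encourages its release. Within one or two weeks, the mice may also make their own antibodies against rat immunoglobulin and clear the treatment faster. These are real threats to the regimen, but the sampling is well placed to reveal them. Blood is taken just before dosing, when antibody is lowest and rebound most likely, and sampling continues throughout the three weeks. A brief rise between bleeds cannot be excluded, but sustained escape would hardly leave every count below a tenth of control.

Ovalbumin challenge expands eosinophils, which overlap neutrophils in CD11b and Ly6C, but the Ly6G requirement should exclude them. Counting beads prevent changes in other leukocytes from distorting the result, as they would with percentages. At roughly 1,000 neutrophils per microlitre in controls, a 20 microlitre sample contains about 20,000, and a tenth of that remains readily countable despite processing losses. Two such bleeds a week remove only around 3% of blood volume, equally in both groups.

None of these risks calls for a change, so go ahead as planned. Given the stated results, you could report with reasonable confidence that the regimen kept circulating neutrophils below a tenth of control at every pre-dose sampling across the challenge period, which meets your aim for blood.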